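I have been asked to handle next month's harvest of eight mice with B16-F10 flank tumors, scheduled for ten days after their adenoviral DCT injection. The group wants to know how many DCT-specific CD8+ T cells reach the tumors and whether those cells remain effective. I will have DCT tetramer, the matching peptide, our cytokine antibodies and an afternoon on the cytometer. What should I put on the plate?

My first instinct is to call the tetramer count the total and ask what fraction makes IFN-γ. That fails here, because tetramer picks up fewer cells in these tumors than IFN-γ staining does. I would understate the response and give impaired cells a good score. Perhaps cells with few or weakly binding receptors miss the stain while still answering a large dose of peptide. Whatever the cause, I need both measurements.

I will perfuse the tumors and take blood and spleen too. Blood alone would be a lenient benchmark, since its responders make less cytokine than the spleen's.

Each suspension gets split three ways: tetramer, 1 µg/mL peptide and no peptide. The two cultures run for five hours with CD107a antibody present, and brefeldin A goes in at the one-hour mark. Afterward I stain for IFN-γ and TNF-α. I also need wells for tenfold peptide dilutions.

At analysis, I must resist a tight T cell gate. Stimulated blood responders are almost all dim for CD3 and CD8, so the low cells stay in. I will subtract each no-peptide value from its stimulated partner. That gets me a less severe undercount, though I still cannot call it the total.

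For effectiveness, I will look inside the IFN-γ-positive gate and ask how bright the cells are, how many also make TNF-α, and how many show CD107a. For sensitivity, I will express each dilution relative to the same sample's 1 µg/mL well and make sure the top of the curve is flat. I expect the tumor cells to need more peptide and to trail blood and spleen on the other three measures.

The group will get one figure with the two counts next to each other and another with those four functional comparisons. I will lay out the plate for that and drop the ratio.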